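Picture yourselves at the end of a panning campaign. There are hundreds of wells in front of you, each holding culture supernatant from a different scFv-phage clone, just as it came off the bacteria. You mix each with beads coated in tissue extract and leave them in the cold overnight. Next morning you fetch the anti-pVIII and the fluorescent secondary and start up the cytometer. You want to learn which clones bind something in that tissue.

Nobody titred those wells, and that is what an experienced screener spots. One may hold far more phage than its neighbour, yet both face the same threshold. Your instinct is to wash and then stain. But some phage cling to beads regardless of their scFv, so a generous producer can light up without recognising anything.

So leave the free phage where they are. Pipette in anti-pVIII at one microgram per millilitre and shake for an hour at room temperature. Only now do you spin, wash once in PBS and add secondary. Won't free phage steal antibody? They probably do, and we think that is why it helps. They carry off the excess, background flattens, and binders still show.

That explanation is untested and the evidence is narrow, so first try both orders on dilutions of phage without scFv, adding a known binder if you have one. Take the flatter, less scattered baseline, and recheck if you increase the antibody. Then shortlist clones at twice the control average or above, an arbitrary line, and confirm them on sections.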